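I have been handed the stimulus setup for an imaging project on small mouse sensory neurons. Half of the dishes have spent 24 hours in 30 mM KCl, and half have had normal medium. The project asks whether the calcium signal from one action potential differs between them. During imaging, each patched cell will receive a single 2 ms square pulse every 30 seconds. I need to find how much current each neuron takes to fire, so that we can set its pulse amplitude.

Seeing KCl and current thresholds together makes me pause. If I were judging whether these neurons had lost excitability, square pulses alone could mislead me. A sudden onset probably beats sodium channel inactivation, letting a weakened cell fire once although it would fail during a slow input. For that question I would add ramps, keep the ramp failures, and count spikes up to four times step rheobase.

Here, though, the only stimulus in the experiment is an isolated 2 ms pulse, and my number just sets its size. Nothing depends on firing during slow or sustained depolarization. A cell that can only fire at onset is doing everything we need. The ordinary threshold search, using that same pulse, is the right measurement, and a ramp threshold would give me the wrong setting.

I will go ahead as follows.

1. I will record within an hour of washout, with the same timing for both groups.
2. I will note resting potential and input resistance, balance the bridge, and hold each cell at −60 mV, as it will be held during imaging.
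3. I will increase the 2 ms pulse until a spike appears, then narrow down the threshold with smaller increments. Such brief pulses generally need more current than long ones, so I will leave enough amplifier range.
4. I will set the working amplitude modestly above that cell's threshold, using the same proportional margin throughout.
5. I will deliver several pulses 30 seconds apart and confirm that each gives exactly one spike.
6. I will save the voltage trace with every imaging trial, so that misses or double spikes can be identified.

In the methods, I will describe the value as the current threshold for a 2 ms pulse. Once a cell fires dependably at its working amplitude, we can start imaging it.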